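In dilute buffer, beads bearing lead-catching DNA hold lead even when the sequence is wrong. The backbone and support bind metals indiscriminately, exaggerating recognition. Similarly, protein added to opened cells to follow its entry into nuclei can stick to cytoplasmic remnants, making import look weak. Both times, supposed scenery takes up the substance under study.

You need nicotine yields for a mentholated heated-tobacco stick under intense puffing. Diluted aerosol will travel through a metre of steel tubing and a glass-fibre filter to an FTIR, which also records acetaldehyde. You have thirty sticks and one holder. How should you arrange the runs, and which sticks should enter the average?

A trace compound again meets abundant surface, whose weak attractions add up.

| Case | Substance | Unintended holder | Error |
|---|---|---|---|
| Extraction | Lead | Backbone and support | Recognition overstated |
| Cells | Protein | Remnants | Background raised |
| Aerosol | Nicotine | Probably condensate in line and filter | Yield understated |

Magnesium suppresses the first problem and trace detergent the second, so pretreating the path with a few sticks sounds sensible. Here, however, deposits seem to enlarge the sink. Nicotine can arrive later and lower with each stick, even where cigarettes read steadily.

**What to do:** Trust the first sticks through clean tubing and a fresh filter. Pilot ten, plotting yield and the gap between the acetaldehyde and nicotine peaks. End subsequent runs before the gap widens or yield drops, perhaps after three or four sticks. Clean between runs, and report the mean and spread of the run averages.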